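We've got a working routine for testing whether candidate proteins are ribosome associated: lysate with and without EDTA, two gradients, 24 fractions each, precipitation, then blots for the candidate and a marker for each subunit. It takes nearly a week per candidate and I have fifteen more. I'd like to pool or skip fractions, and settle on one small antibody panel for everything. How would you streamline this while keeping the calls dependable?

I'd pool fractions and test several candidates on each gradient pair, which is the biggest saving. If you're detecting endogenous proteins, one large lysate can serve all fifteen. Run three pairs per spin, aliquot the pools, and probe for three or four differently sized candidates per membrane.

Pool by the A254 trace into six samples: free material, 40S, 60S, 80S, light polysomes and heavy polysomes. Don't skip fractions, because you could miss a narrow peak or protein released to the top. EDTA subunits sediment more slowly, so set those boundaries from their own trace. Both conditions, input and ladder then fit on one 15-well gel. Load the same proportion of each pool, and save half of every original fraction.

For the panel, try RPS6 for 40S, RPL7 for 60S and tubulin as the soluble control. Avoid RPS10 and RPLP0 here, because in human lysate EDTA can strip essentially all RPS10 and some RPLP0 from their subunits. Retention may vary with buffer and dose, so confirm once that your markers follow 18S and 28S rRNA after EDTA. Use a 4 to 20% gel transferred to 0.2 micron membrane, with two-colour detection for the similarly sized subunit markers, and check the panel only once per gradient. Try unprecipitated pools too, since abundant candidates often need no concentration.

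Validate the scheme on one known positive and one negative. Call a candidate positive when it runs with ribosomes and shifts with EDTA, whether to a subunit or to the top, in two independent lysates, returning to individual fractions for ambiguous cases. Because EDTA also disrupts other complexes, confirm the hits you pursue with puromycin treatment or ribosome immunoprecipitation.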